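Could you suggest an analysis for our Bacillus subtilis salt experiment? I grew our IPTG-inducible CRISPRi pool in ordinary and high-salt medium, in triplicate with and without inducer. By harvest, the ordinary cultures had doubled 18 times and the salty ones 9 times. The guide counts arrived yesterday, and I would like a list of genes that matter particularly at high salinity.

The usual move is to divide each log2 fold change by generations, but depletion often fails to keep pace with growth. A guide stalled at the same depth in both media would look twice as harmful in salt, in every replicate.

Plot ordinary-medium fold changes against high-salt ones. If the trend is straight with slope two, division is fine. Otherwise, do this:

1. Using counts per million, average each medium's uninduced replicates to get b, and discard sparse guides.
2. Turn each induced abundance, x, into doublings: n = m + log2((x + 0.5)/b), with m equal to 18 or 9.
3. Align all induced samples together in one guide-by-sample matrix using limma's normalizeBetweenArrays(N, method="cyclicloess"), giving n*.
4. Replace induced counts with b × 2^(n* − m), restore the original read totals and round.
5. Test DESeq2's ~ condition * exposure interaction against an effect threshold. Code exposure as induced/uninduced if the corrected slope is near one, or as generations of induction if it remains two.

This lightly tested correction can remove real library-wide salt effects, so grow your best candidates individually.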